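Dear colleague,

Anyone engineering bacteria to attach sugar to an antibiotic would take the absence of bare scaffold as proof of ample sugar. But total production can have plunged, nobody knows why, and deleting rival routes for the sugar precursor can raise it greatly. Only absolute output reveals the shortfall.

People grading assembled transcripts can be fooled too. A faultless sequence scores terribly when a longer neighbour absorbs its reads, and including such cases can decide which grading tool wins. The shared lesson is that a score needs reading alongside what else draws on the supply.

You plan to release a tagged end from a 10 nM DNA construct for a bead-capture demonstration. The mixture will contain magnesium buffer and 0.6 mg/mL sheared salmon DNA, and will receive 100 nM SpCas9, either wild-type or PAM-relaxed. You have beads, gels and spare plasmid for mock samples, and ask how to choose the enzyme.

Your substrate must share a limited reagent with a vast crowd, and changing the crowd can change its portion. Like the transcript losing reads, your construct probably loses Cas9 to its neighbours. And like complete conversion, a curve scaled to its own endpoint can look excellent with little product behind it. A choice based on speed in plasmid would promise fragment that never arrives.

Sheared genomic DNA happens to be far more inhibitory than plasmid at equal mass. In your mixture, expect wild-type to start nearly as briskly but stall around 20%, and the relaxed enzyme to release nothing detectable.

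Please try both enzymes in salmon DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, keeping any plasmid titration separate. Follow them from seconds to two hours, fit rate and amplitude, and choose the enzyme and DNA dose together by the fraction of all construct cut.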